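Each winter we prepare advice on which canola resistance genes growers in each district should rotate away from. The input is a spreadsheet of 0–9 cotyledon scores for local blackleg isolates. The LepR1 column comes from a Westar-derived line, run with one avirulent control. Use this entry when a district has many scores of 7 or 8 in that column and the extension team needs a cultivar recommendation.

1. Withhold advice to drop LepR1. This host background can make avirulent isolates look virulent, inflating the district's apparent risk.
2. List high scorers as undetermined even if the control passed, because the effect depends on the isolate.
3. Reassay them on Topas-LepR1 validated with several avirulent controls and a virulent one, since Topas expresses the gene strongly. Require full disease on plain Topas.
4. Recalculate the virulence frequency, counting as virulent only isolates that damage both lines similarly.
5. Base advice on that frequency plus crop observations, because cotyledons do not establish field performance.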